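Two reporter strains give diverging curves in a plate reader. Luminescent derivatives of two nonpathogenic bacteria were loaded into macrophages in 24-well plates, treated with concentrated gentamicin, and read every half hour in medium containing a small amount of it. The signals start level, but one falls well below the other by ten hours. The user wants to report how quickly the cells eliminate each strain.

A quick reading would credit the macrophages with losses that gentamicin may have caused. Aminoglycosides enter these cells by pinocytosis and, over hours, can act on bacteria within them, even at doses with little effect in medium alone. The more susceptible strain then fades faster. Reading light in place of colonies does not remove this bias.

The main remedy is to record the curves in antibiotic-free medium.

1. Measure killing over time for both reporter strains in the assay medium, since their selection markers may alter susceptibility. Take the lowest dose that kills both completely within two hours.
2. Add about one bacterium per macrophage for an hour, rinse three times, and treat with that dose for two hours.
3. Remove the drug with three 1 ml washes of warm medium. Take the first reading, and lyse and plate companion wells for baseline colony-forming units (CFU).
4. Start the run in 500 µl of warm complete medium per well, omitting gentamicin, penicillin and streptomycin.
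5. Plate supernatants at the start, at intermediate readings and at the end. The reader also collects light from free bacteria, so confirm that supernatant CFU per well remain a small fraction of lysate CFU.
6. At about ten hours after infection, check that the cell layer is intact, then wash, lyse and plate. Report uptake as 100 × baseline CFU / inoculum CFU and survival as final CFU / baseline CFU. Compare survival with the change in light, which also depends on bacterial metabolism.

If free bacteria become plentiful, strengthen the initial kill and rinses, exchange the medium between readings, or end the run sooner. If continuous drug proves unavoidable, use the least that works and retain drug-free wells on the plate. No dose is established as safe, and only this pairing shows the effect for your strains. Distrust a separation that occurs only with gentamicin and tracks susceptibility.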